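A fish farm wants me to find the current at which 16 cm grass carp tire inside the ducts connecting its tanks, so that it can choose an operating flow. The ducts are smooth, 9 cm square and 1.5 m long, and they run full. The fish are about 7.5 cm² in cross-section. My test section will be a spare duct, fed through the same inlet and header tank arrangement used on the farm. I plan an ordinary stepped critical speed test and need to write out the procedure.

The fish will fill 7.5 of 81 cm², or about 9%, and that figure makes me pause. Grass carp this size manage nearly a quarter less at 9% blockage than at 2%, and the usual correction accounts for only about a fifth of the drop. If the farm wanted their capacity in unconfined water, I would need a section about 20 cm square, or a smaller one validated against it.

But the farm is asking about these ducts, and my section is one of them, with the same inflow. If close walls hold the fish back, they will do so on the farm too. If disturbed flow is what does it, I am reproducing the farm's flow as well. Either way, the loss belongs in the answer. A roomier section could lead me to recommend a current that the fish cannot manage in service.

So the ordinary procedure stands.

1. I will assemble the duct and inlet as they are installed on the farm, and hold the water at the farm's temperature.
2. I will calibrate water speed against pump setting with the duct empty of fish, defining speed the same way the farm does.
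3. I will choose fish that represent the stock, measure them, and let each settle alone in a gentle current.
4. I will raise the speed by equal increments at fixed intervals until the fish fatigues, using one definition of fatigue throughout.
5. I will calculate critical speed as U + (t / T) × ΔU. Here U is the last speed completed, t is the time swum in the unfinished step, T is the step duration and ΔU is the increment.
6. I will report the spread as well as the mean, since the weaker fish must use the ducts too.

The results will be stated as duct water speeds for this fish size and inlet, which is what the operator can set. I am going ahead with the spare duct.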